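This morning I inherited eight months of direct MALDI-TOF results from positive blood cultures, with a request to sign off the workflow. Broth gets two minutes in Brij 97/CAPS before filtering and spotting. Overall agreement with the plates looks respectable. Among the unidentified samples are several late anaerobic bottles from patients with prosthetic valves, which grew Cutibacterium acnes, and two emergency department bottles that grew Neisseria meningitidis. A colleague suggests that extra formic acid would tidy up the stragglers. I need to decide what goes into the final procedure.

Extra acid would help only if the cells were still there to extract. Both species are reported to lyse in this buffer and disappear during filtration. I would have guessed that the thick wall of C. acnes protected it, but I should be prepared for it to fail almost every time, and for meningococci to fail often. The mechanism is not firmly demonstrated and not every laboratory sees the same thing, so I will check it here.

I will start by recalculating agreement for each species, using all its subculture-positive bottles as the denominator. Plentiful Escherichia coli can hide a species that never identifies.

Then I will confirm that colonies of each important species match the database, and seed bottles containing blood, including an E. coli control. Meningococcal work belongs in the safety cabinet with trained, vaccinated staff. The preparation will be our exact routine: 1 mL of broth plus 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS at pH 11.7, twenty pipetting strokes, two minutes at room temperature, filtration and three washes. Duplicate spots receive 0.5 µL of formic acid, dry, and then receive 1 µL of matrix.

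Wherever failure recurs, I will split a blood-free suspension equally between buffer and saline, filter both and acquire spectra. Relative recovery is the number of cells retained from buffer over the number retained from saline. I will count them under the microscope, as viable counts would confuse killing with physical loss. A good saline spectrum beside a failed buffer spectrum and low recovery would implicate the buffer. In that case I need different lysis chemistry, and I must not prolong exposure.

For scattered failures, I will look for too little biomass on the target or for haemoglobin at about 15, 7.5 and 3.7 kDa, which calls for better washing.

Meanwhile, I will sign off only the verified species. Suspected C. acnes goes to anaerobic subculture of untreated broth, and a blank direct result will never exclude meningococcus. Detergent-free centrifugation can be considered once validated. We will keep plating everything, which also catches mixed infections.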